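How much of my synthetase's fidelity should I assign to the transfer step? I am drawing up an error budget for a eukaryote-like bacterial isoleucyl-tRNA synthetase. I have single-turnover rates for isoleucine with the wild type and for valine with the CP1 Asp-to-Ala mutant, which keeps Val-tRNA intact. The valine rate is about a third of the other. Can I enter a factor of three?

Not yet, because you changed the enzyme as well as the amino acid. That substitution can itself slow transfer about threefold despite its distance from the synthetic site, which could explain your whole difference. Unchanged transfer in the *E. coli* mutant does not reliably carry over.

Measure single-turnover isoleucine transfer in your mutant, starting with quench times three times longer than for the wild type. Then calculate k(Ile, mutant)/k(Val, mutant). A value near one means no detectable discrimination in transfer rate. Direct evidence for slower transfer covers only one orthologue, so do not substitute an assumed correction.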